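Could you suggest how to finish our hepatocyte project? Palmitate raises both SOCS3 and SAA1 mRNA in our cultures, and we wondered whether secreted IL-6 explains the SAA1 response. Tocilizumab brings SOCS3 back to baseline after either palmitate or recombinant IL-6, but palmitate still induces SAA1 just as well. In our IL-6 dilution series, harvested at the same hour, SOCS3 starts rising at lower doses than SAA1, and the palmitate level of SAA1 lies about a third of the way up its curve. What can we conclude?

You can take the result at face value. I would worry if SAA1 saturated on less IL-6 than your control gene needs, because leftover signaling could then keep it fully induced. Your dilution series shows that SAA1 is the less sensitive gene and is well short of its plateau. Blockade that silences SOCS3 should therefore have lowered any SAA1 response driven by IL-6.

Keep your tocilizumab dose, estimate its effect across independent donors with a confidence interval, and report that the data support induction independent of the IL-6 receptor in these cultures.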